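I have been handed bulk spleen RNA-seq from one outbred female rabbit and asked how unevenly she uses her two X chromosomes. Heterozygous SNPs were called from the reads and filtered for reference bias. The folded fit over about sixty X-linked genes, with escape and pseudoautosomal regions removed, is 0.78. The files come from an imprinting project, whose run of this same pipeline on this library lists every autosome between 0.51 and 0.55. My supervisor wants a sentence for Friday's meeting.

I should report that about 78% of the sampled spleen cells share one active X, parent unknown. That reading goes wrong when a library is also imbalanced on autosomes, as some public ones are despite bias filtering. A tidy X fit would not reveal it, so I would ordinarily fit two autosomes of similar size identically and drop the sample if either came to 0.60 or above. Here the imprinting run already covers every autosome, and none comes close. I have nothing to rerun, so I will write the sentence.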